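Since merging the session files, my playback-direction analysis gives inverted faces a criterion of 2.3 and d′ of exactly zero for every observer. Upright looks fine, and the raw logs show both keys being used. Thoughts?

Your analysis is almost certainly counting no "signal" responses on inverted trials. A d′ of zero with a criterion of 2.3 means that the hit and false alarm rates are both about 0.01, which is what you get when two zeros are clipped to 0.01, or given a half-count correction with about 50 trials each. Since the logs show both keys, the data should be recoverable.

My bet is that responses are coded differently in the files containing the inverted trials, such as key names versus key codes, numbers versus text, or a change in case or whitespace. The test for a signal response would then always be false. Recode each file to a common format before merging. The next possibility is that the response column was renamed or shifted, or a join failed, leaving missing values that get scored as "no". In that case, standardise the column names and stack the files by name. Less likely, the inverted label differs between files, so the counting step matches no rows but still divides by a fixed trial count.

To tell these apart, cross-tabulate response by orientation and true playback direction in the merged data, including missing values. Unexpected codes indicate the first problem, blanks or values from another column the second, and absent or extra orientation labels the third. If that all looks right, print the counts just before the correction and follow the inverted branch of the script. You can also score one observer straight from the raw logs to get a known answer, and, if necessary, count hits and false alarms per file and sum those.

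Once it's fixed, make the script stop on unrecognised responses or empty cells, and handle timeouts explicitly. Check whether the key mapping changed between sessions, and rerun upright too, since a smaller share of miscoded trials there could still give plausible numbers.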